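An early disturbance can be over before a late measurement is made. In mice that sicken days after a toxic dose, blood markers of heart damage can rise and return to normal while the animals still look well, probably because leakage subsides and the markers clear. A normal final sample cannot vouch for the preceding days.

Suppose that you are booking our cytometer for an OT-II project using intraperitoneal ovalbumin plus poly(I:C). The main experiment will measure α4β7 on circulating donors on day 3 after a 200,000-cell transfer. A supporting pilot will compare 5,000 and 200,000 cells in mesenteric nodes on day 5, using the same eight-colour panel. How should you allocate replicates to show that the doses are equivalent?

The pilot, like that final blood sample, comes after the period it is meant to certify, leaving time for differences to fade. More replicates would only strengthen a misleading reassurance.

Transfers of 50,000–200,000 cells give a higher nodal α4β7+ fraction than 5,000 on day 3, but a similar one on day 5. Competition for priming predicts the wrong direction, and the mechanism is unknown. CXCR5+ frequency and relative egress will give no warning, as neither detectably changes with dose.

Spread your replicates across 5,000, 50,000 and 200,000 cells on both days, and judge the differences by their confidence intervals. Compare nodes, because early low-dose blood contains too few donors. If the main experiment needs the large transfer, include a 5,000-cell node control and report the early phenotype as dose-dependent.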